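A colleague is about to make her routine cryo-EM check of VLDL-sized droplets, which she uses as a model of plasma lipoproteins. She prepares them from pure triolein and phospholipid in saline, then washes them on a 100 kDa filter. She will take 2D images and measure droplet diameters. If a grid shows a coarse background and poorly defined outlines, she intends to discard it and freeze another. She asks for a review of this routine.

Her routine is sound. Graininess is an unsafe reason for rejection when the washed sample is human plasma, which, going by limited visual evidence, gives a granular field with indistinct LDL. Her droplets are made from pure lipids in saline. There are no plasma proteins or crowded HDL and LDL to supply that texture, and no LDL to lose. Poor images therefore carry their ordinary meaning. She should wash the droplets as planned, replace the poor grids and measure diameters on those with clean ice and sharp outlines.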